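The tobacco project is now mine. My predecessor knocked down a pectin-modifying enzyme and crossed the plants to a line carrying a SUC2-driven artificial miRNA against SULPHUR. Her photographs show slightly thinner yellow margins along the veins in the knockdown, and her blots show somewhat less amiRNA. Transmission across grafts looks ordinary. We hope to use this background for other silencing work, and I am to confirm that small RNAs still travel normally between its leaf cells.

Vein bleaching from SUC2 partly records phloem delivery, with entry mostly through primary plasmodesmata. These plants could have poor secondary plasmodesmata and still give her halos and grafts, so I cannot confirm anything yet.

I need the amiRNA made in the epidermis, under ATML1. With little chlorophyll there, bleaching will require crossing secondary plasmodesmata into the mesophyll. The design rests on limited Arabidopsis evidence, so I will check promoter specificity in tobacco, and check that mesophyll P19, which traps small RNA duplexes, reduces bleaching while binding-defective P19 does not.

Then I will cross a fertile, clearly bleached, single-locus line to the knockdown and compare chlorotic area over total leaf area with the parent's. Partial regreening would be the warning sign, especially with epidermal silencing and AGO1 loading unchanged.

Her weaker bands cannot settle this, because reduced abundance and reduced movement can coexist. I will compare mesophyll/epidermis amiRNA ratios, with hemizygous reporter plants as a dose control. A ratio below the parent's would suggest that this background does impede movement.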